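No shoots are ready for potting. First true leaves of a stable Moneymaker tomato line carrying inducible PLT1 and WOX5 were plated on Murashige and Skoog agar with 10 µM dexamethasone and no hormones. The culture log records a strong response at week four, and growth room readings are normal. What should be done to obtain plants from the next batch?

Take the dexamethasone out of the agar and supply it from a bead. Plate-wide exposure triggers crowds of embryos that stay globular, while a small induced patch makes fewer that can mature. Soak medium-equilibrated alginate beads in liquid medium containing 10 µM dexamethasone, taking two hours as a first guess. Sit one on each leaf's upper surface. Expect embryos after about a month, detach them when cotyledonary, and continue without inducer. Success rates are unmeasured, so keep a few old-style plates for comparison and count rooted plants per leaf.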